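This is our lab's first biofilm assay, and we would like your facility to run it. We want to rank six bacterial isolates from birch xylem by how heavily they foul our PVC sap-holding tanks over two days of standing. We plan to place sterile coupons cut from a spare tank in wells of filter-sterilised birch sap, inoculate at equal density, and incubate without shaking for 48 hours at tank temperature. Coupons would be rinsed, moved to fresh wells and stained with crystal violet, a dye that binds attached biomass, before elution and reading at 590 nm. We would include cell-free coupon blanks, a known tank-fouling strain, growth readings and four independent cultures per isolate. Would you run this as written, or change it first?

The test of your design is whether anything could reorder the isolates on a coupon relative to a tank wall. You have matched the material, liquid, temperature, duration and lack of agitation, which removes most of the usual reasons for that.

Birch sap is dilute, so biofilms could be thin and the signal modest. However, poor growth in sap is part of what you want to measure, and richer medium could change the ranking. Your known fouling strain will show whether the assay has enough range, while the growth readings will help distinguish poor growers from poor attachers.

Crystal violet can stain plastic and material deposited from sap, including at rough cut edges. Your cell-free coupons measure that background, and variation between coupons should appear as scatter among replicates without favouring one isolate. Biofilm on the wells themselves could have been more misleading, but moving the coupons before staining excludes it.

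In still liquid, cells can also settle on a coupon without truly attaching. Rinsing removes the loose ones, and whatever settles and stays stuck would do so in a standing tank too. Likewise, the dye stains dead cells and matrix as well as living cells. That would matter for a viable count, but all of it is fouling.

The remaining difference is that filtered sap lacks the resident community, so an isolate that needs a partner to attach could score low. That would matter if you were apportioning blame within a mixed biofilm. You are asking how heavily each isolate fouls, and sterile sap is what lets you attribute the deposit to that isolate.

None of these objections survives as a reason to alter the experiment. Four independent cultures should separate heavy foulers from light ones, although close neighbours may tie, and I am fairly confident that the ranking will answer your question. We would run it as written.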